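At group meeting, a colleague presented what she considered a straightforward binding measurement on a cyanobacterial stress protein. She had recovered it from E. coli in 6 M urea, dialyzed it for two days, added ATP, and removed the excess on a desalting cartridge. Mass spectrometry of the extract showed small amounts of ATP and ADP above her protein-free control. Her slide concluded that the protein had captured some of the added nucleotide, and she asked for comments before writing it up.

Extract protein from that batch with no ATP added, keeping all other handling identical. Urea and dialysis do not always strip away the host's ATP and ADP, so both peaks could predate the incubation, and her control would never show it.

She should subtract a buffer blank from this new sample, express each nucleotide per recovered monomer, and deduct that from her blank-corrected occupancy. The conclusion stands if the remainder exceeds replicate uncertainty. Little is known about how common this background is, so only her own measurement can justify ignoring it.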